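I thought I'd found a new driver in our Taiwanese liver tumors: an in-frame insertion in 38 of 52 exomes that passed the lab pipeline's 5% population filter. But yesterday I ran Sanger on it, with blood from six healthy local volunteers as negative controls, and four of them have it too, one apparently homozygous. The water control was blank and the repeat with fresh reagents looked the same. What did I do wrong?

Probably nothing at the bench. The insertion is most likely a common inherited polymorphism, and your controls did their job. A blank water control, a clean repeat and differing genotypes all argue against contamination. Five of twelve volunteer alleles is about 42%, which predicts roughly two thirds of people being carriers, close to your 38 of 52.

What needs explaining is how it passed the filter:

1. Most likely, it is missing from the pipeline's table and was treated as rare. Older releases, such as gnomAD v2.1.1 lifted to GRCh38, can lack even very common insertions. Check your release, whether the annotation is blank and whether the filter uses only a global frequency. Look up the locus in the East Asian group of current gnomAD exomes and genomes, and in Taiwan Biobank. If it is common there, reannotate with all three and filter on the highest well-sampled population frequency.
2. The insertion may be written differently in the database, especially if it lies in a repeat, so the lookup failed and a missing value counted as rare. Search about 50 bases either side for an equivalent insertion. Confirm matching genome builds, then split and left-align both datasets with bcftools norm and reannotate.
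3. Less likely, both assays are picking up a paralog or a difficult repeat. Look for poor mapping quality, excess depth and skewed allele balance in IGV, and check primer specificity. If suspicious, repeat with primers in unique flanking sequence.

Do the database lookup first, since it takes minutes. For direct confirmation, Sanger sequence blood or adjacent nontumor liver from five to ten carrier patients. Finding it there too would confirm that it is inherited, even if the databases have missed it.

I would drop it as a driver candidate and refilter the whole cohort, because other polymorphisms will have slipped through. Update the tables first and keep missing values distinct from zero, since no cutoff catches an allele with no entry. A 5% cutoff is also loose for somatic discovery, so use about 0.1%, protect known hotspots and add a panel of local normals sequenced the same way. TP53 and CTNNB1 rising toward the top of the revised list would be a good sign that the filtering is working.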